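# Timing ribosome rotation and RF1 recycling in E. coli termination

## First termination is slow at 20°C

Purified E. coli ribosomes carrying very short peptides wait about 30 s between RF1 binding and subunit rotation at 20°C, even with saturating RF3. Expect about half that with a 13-residue peptide.

Ribosomes that rebind RF1 after termination lack the extra delay. Adding peptide release time, about 0.5 s, to a rebinding measurement therefore underestimates the wait. Expect a roughly fivefold error without RF3; the model below predicts about thirtyfold at saturation.

Neither RF3 supply nor peptide release accounts for the delay. Its cause is unknown.

## Separating first bindings from rebindings

Start with ribosomes carrying peptidyl-tRNA, and time rotation from the first RF1 binding. Omit ribosome recycling factor when you want rebindings, and analyze them separately. Control temperature closely, because the extra delay shrinks nearly fortyfold between 20°C and 30°C.

A workable single-molecule setup follows labeled RF1 and intersubunit FRET in Tris-polymix at pH 7.5 with 5 mM magnesium acetate and 4 mM GTP. Record for six minutes at 10 frames per second, with dyes that comfortably outlast the wait.

One way to extract the delay is to titrate RF3 from 0 to 200 nM and fit the mean wait:

τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3])

This treats the delay as one step with rate ka. K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with bound RF3. The plateau is 1/ka + 1/k3, so fix k3 independently using labeled RF3 (about 3 per second at 20°C). Drop 1/ka for rebindings.

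## Where the delay matters

These times apply to RF1 at UAA codons; evidence for RF2 is weaker. The delay is not established for full-length proteins, other stop codons or living cells. At 30°C it adds only about a second. Rebinding measurements remain appropriate if that error is tolerable, if rebinding itself is your subject, or if you need only RF1's departure rate after RF3-driven rotation.

## Comparing release with turnover

Bulk cycle time is the amount of active RF1 divided by the initial release rate, with saturating RF3 and fiftyfold excess complexes.

Compare it with single-round release at your working temperature, using the same reagents. If release itself is slow, check RF1 activity and methylation. If the cycle greatly exceeds release plus later steps (about 2 s at 20°C), time first bindings. If both are fast, treat the correction as small.

If you cannot run this comparison, time first bindings directly.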